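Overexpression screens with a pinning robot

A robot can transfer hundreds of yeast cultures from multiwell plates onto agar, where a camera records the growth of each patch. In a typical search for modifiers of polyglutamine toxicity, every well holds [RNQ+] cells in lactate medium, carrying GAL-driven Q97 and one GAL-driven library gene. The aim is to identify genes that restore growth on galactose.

Grow a copy of the array overnight in selective 2% galactose before pinning, and score mainly that copy for repeatable, even growth above identically handled empty vector. Cells pinned directly from lactate can form aggregates before the library protein acts, so even Hsp104 may leave mere specks. The extra night probably lets suppressors deplete Rnq1 seeds. Pin the lactate array too, and count its specks instead of filtering them out, since a consistent excess over vector supports suppression. Evidence is slim, so first verify that preinduced Hsp104 patches fill in while vector remains inhibited.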